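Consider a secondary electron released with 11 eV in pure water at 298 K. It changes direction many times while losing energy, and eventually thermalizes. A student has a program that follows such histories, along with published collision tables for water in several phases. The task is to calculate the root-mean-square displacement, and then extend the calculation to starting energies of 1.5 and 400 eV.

Select liquid-derived elastic mean free paths together with their own angular distributions, as obtained from microjet photoelectron measurements and ab initio theory. Amorphous ice seems a natural substitute, and serves for vibrational losses. Its elastic values, however, preserve direction too long even under the correct isotropic momentum-transfer treatment. Displacements may be exaggerated severalfold, particularly below 20 eV, and a factor fitted at 11 eV will fail elsewhere.

The cross section follows from σ_el = 1/(nλ_el), where n = 33.4 nm⁻³. For each collision, find the angle at which the normalized cumulative integral of (dσ/dΩ)sin θ equals a uniform random number, then choose the azimuth uniformly. Check σ_el(1 − ⟨cos θ⟩) against liquid momentum-transfer data.

The 11 eV result should lie near the 7–8 nm inferred from radiolysis. Gaussian spur widths need multiplying by √3 before comparison. Judge the 1.5 eV result against photoinjection, and the 400 eV result loosely against continuous-slowing-down ranges. Because laboratories disagree on how well this approach performs, readers should make each comparison themselves.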